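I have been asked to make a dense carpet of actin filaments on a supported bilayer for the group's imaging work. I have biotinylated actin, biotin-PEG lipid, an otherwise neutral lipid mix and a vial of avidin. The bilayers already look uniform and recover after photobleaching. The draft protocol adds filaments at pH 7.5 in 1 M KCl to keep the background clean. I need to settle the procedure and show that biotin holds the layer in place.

The loading buffer matters most, and I need to change it. Biotin binds tightly only after a filament reaches the pocket. Positively charged avidin draws negative actin in, and 1 M KCl screens that pull, so I could end up with an almost empty membrane. I will load at 50 mM KCl.

If my vial held native streptavidin, which is acidic and repels actin, I would want 0.5–1 M. Neutravidin would work at either 50 mM or 1 M.

My bench procedure will be as follows.

1. I will make bilayers with about 0.1 mol% biotin-PEG lipid, saturate them with avidin and rinse.
2. I will prepare phalloidin-stabilised filaments with one monomer in six biotinylated.
3. Using a cut tip, I will bring the chamber to 10–100 nM actin, since concentrated additions tend to land in tangles.
4. I will wait about ten minutes and repeat until density stops rising, probably after two to five additions.
5. I will rinse with five to ten chamber volumes at 50 mM KCl.
6. I will look for stationary lines in TIRF and inspect any dots in widefield, where filaments held at one point can be seen waving.

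If filaments hover over open membrane, I should lower the salt before adding more actin. If they hover over a dense carpet, the surface is full.

A good carpet will not prove that biotin is responsible, because charge alone might hold it. I will therefore load a parallel chamber whose avidin has been blocked with free biotin. If that retains many filaments, I will move to neutravidin. I must also confirm that the layer survives in our imaging buffer.

These salt choices rest on mostly qualitative evidence. Before using an intermediate concentration, I would run a short salt series with blocked controls.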